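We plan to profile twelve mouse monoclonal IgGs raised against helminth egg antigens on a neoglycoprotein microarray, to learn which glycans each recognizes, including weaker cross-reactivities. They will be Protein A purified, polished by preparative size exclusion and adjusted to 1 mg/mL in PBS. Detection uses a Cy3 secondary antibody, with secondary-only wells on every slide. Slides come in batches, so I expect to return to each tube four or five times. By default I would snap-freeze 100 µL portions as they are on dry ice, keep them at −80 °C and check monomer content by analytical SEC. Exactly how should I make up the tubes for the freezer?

Let's start with what is in a tube: 100 µg of IgG touching about a square centimetre of plastic. Adsorption will take less than a microgram, so we need no carrier protein. Supply is also comfortable, since an incubation at around 10 µg/mL uses only a few micrograms.

Next we put that tube through four or five freezes and thaws. Each time, ice concentrates the protein and salt, and crystallizing disodium phosphate can pull the pH down by two or three units. Most IgGs keep nearly all their activity through this, but some form a little aggregate, perhaps a fraction of a percent to a few percent, depending on the clone.

For a strong interaction we would hardly notice. But weak glycan binding often has micromolar or poorer affinity, and monomer largely leaves during the washes. An aggregate can hold a densely glycosylated spot through many sites, and it recruits more Cy3 secondary. If 1% of the antibody is retained a hundred times better, it rivals all the monomer. We could then record a cross-reactivity that grows with each thaw and looks like a slide batch effect. Secondary-only wells would miss it, and analytical SEC could report 99% monomer while losing the largest particles on the column.

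So we want to avoid ice altogether. Sucrose or trehalose would protect frozen portions, but we would rather not add sugars to antibodies of unknown glycan specificity. Glycerol at 50% stays liquid at −20 °C and falls to 1% when we dilute to 10 µg/mL, which is unlikely to disturb binding.

Repeated freezing in plain PBS carries a real risk of creating the weak signals we want to discover, so we change the default. Straight after polishing, we gently but thoroughly mix each 100 µL portion with 100 µL of sterile glycerol in a screw-cap polypropylene tube, giving 0.5 mg/mL IgG. We keep these at −20 °C in a freezer without automatic defrost, with no snap-freezing, and draw from the liquid for each batch.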